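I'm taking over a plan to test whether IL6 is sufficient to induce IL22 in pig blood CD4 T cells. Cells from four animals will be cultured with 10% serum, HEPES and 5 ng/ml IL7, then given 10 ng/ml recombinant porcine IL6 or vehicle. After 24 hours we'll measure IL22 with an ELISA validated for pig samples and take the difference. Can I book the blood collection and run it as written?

Species mismatch would be most people's first fear, but the IL6 is porcine and the ELISA is validated for pig.

What bothers me is claiming sufficiency when the stimulus always has company. A background factor may be silent until a partner arrives. Its contribution then lands entirely in the treated wells, however evenly it was dispensed.

Our treated wells really contain IL6 plus IL7, and our vehicle wells contain IL7. The difference includes whatever the pair achieve together, so I could call IL6 a good inducer in pigs when it's a feeble one.

IL7 can amplify IL6-induced IL22 while inducing next to none itself. That's known from one mouse lymphoma line, and for pig cells it's only my suspicion, but the present layout can't test it. Before booking, I'll rewrite the plan to wash out IL7 and run 0, 1, 10 and 50 ng/ml IL6 with either no IL7 or 5 ng/ml. For each animal I'll compare IL6 minus vehicle against both cytokines minus IL7 alone. A consistently larger second difference would indicate synergy.

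Primary cells may suffer without IL7, which would give the same pattern, so both arms need viable counts and a positive control. If the deprived cells decline, I'll shorten the assay, or use the least IL7 that keeps them alive and report the response as conditional on it.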